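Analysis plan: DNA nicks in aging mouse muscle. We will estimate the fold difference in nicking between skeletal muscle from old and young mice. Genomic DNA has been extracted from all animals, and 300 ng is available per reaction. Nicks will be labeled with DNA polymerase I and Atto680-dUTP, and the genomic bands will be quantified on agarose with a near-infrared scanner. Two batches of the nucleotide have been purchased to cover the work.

Fluorescence at the genomic position can include comigrating impurities from the dye-dUTP stock, however well the free nucleotide separates. Direct loading could therefore overstate incorporation and compress the age difference, even with dye calibration. Limited evidence indicates that only some Atto680-dUTP batches are affected, so we will test both.

All stopped reactions will pass through P30 gel-filtration spin columns before loading. For each batch, no-DNA and no-polymerase controls with the full dye concentration will be run with and without cleanup. Appreciable signal in purified controls will trigger a second purification. Any sample measured without cleanup will be repeated or reported as an upper bound.

DNA will be quantified after the column. The outcome will be dye per microgram, defined as (sample intensity − no-polymerase intensity) / (in-gel calibration slope × micrograms of DNA in the band). Mixtures of nick-rich and control DNA at constant total mass will verify linearity. Because a nick can accept multiple labels, we will report the old-to-young ratio and make no claim about absolute nick counts.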